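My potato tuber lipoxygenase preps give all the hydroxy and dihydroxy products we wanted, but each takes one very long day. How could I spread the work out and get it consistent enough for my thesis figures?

I'd make one large batch of enzyme, freeze it in single-use aliquots, and run the incubations and analysis on separate days. That also removes tuber variation, probably your biggest source of inconsistency. Since your reaction conditions work, keep them.

- On day one, prepare enough enzyme for all the figures plus repeats, pooling several tubers from one lot. Take it through your usual purification, add 10 to 20% glycerol, snap-freeze and store at −80 °C. If you use ammonium sulfate, the precipitate is a convenient overnight stop at 4 °C.
- On day two, thaw an aliquot on ice and measure its activity at 234 nm, using about 100 µM linoleic acid at pH 6 to 6.5. Dose each incubation by activity, keeping substrate concentration, temperature, time, vessel and stirring fixed. Dihydroxy yields are particularly sensitive to enzyme dose and oxygen supply. Continue through reduction and extraction without a break, because the hydroperoxides keep poorly.
- On day three, or later that week, do the cleanup and HPLC. Until then, keep the reduced, acid-free extracts dissolved under argon in amber vials at −80 °C, since dry films oxidise quickly. Use dry acetonitrile as a precaution. If any of your diols arise through a leukotriene A-type epoxide, some of it may survive extraction, and methanol would slowly turn it into a 1:1 pair of methoxy artifacts with the same UV spectrum as the diols. Run one extract fresh and after storage to check that the profile holds.

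Before committing the whole batch, freeze a little of your next prep and compare it with the fresh enzyme. Check the product profile as well as the rate, because the 234 nm assay does not establish that the second oxygenation still works. If freezing hurts, keep the enzyme as an ammonium sulfate suspension at 4 °C and desalt a portion when needed. Failing that, use fresh enzyme and stop after extraction, which still shortens the day.

For the figures, run at least three incubations on different days, with single-use substrate aliquots, a boiled-enzyme control and an internal standard added at the quench. Those replicates describe one enzyme batch, so confirm the main result with independent preps. The ones you have already done may serve for that.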